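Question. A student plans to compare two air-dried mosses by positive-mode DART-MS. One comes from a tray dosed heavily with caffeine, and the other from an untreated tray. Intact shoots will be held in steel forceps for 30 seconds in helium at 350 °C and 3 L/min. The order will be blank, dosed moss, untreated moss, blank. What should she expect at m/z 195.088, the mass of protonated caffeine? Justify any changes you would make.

Model answer. The design leaves a dry, delicate material unprotected in a hot current that leads to the detector. Such a current removes more than vapour. It can damage the material and sweep fragments onto surfaces that every later sample shares, where they become a continuing source of signal.

The first blank should show only background, and the dosed moss a strong peak. If dosed leaflets lodge in the inlet, however, the peak will persist into the untreated run, wrongly suggesting that caffeine reached the control tray. For moss this is a suspicion, which a raised final blank and specks on the interface would confirm.

It is a reasonable suspicion because the risk is not confined to loose powder. Bare dried leaves in forceps can also scorch and shed into a DART inlet. She should therefore fold a 7 cm cellulose filter disc in half twice, place about 10 mg of moss in the tip, and close the cone by clamping, without glue or staples. The tip belongs on the gas axis, with the holder outside the stream. Porous paper retains solids while admitting desorbed compounds to the instrument, often at some cost in sensitivity. She should verify that dosed moss remains detectable in triplicate, and that an empty cone afterwards returns to background.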